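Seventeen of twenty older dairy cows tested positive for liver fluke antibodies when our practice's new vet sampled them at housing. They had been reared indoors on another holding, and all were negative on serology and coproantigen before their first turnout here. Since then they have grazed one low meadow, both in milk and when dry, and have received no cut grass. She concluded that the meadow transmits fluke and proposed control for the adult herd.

Check the cows' status when they first entered the meadow. Positive old cows can mislead when they were exposed as heifers and left untreated, because surviving flukes may maintain antibodies for years. These animals were reared indoors and started out negative on both tests, so they had no earlier infection to carry forward. They have since seroconverted, with the meadow as their only grazing. Her reading is sound, and the positive-or-negative results are sufficient. Go ahead with restricting access to wet ground and treating with a product authorised for dairy cows.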